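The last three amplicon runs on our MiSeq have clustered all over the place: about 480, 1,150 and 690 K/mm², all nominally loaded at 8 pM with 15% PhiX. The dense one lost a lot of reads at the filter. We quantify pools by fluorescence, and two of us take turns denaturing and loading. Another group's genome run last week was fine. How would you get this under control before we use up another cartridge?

My best bet is that the pools aren't really at the same molarity, with denaturation a close second. The good genome run makes the instrument unlikely.

First, compare the percentage aligned to PhiX across the three runs. If it was high in the sparse run and low in the dense one, the effective library input varied. If it stayed similar, suspect something affecting both, such as shared denaturation or the final dilution. Check who loaded each run and look at the thumbnails too, because severe overclustering can be reported as low density.

Then fix these in order:

1. Measure what can cluster. Fluorescence also counts DNA without adapters, while small dimers cluster very efficiently. Run library qPCR and a fragment trace on the next pool and any leftovers of the old three. If qPCR tracks the old densities, you have your cause. Calculate molarity using the full length including adapters, and remove dimers with a 0.8× bead cleanup.

2. Standardise denaturation. NaOH weakens as it absorbs CO₂, so make 0.2 N fresh and check that the stock is above pH 12.5. Mix 5 µl with 5 µl of 4 nM pool, leave for five minutes, then add 990 µl of chilled HT1 to give 20 pM.

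3. Remove handling differences. Share one worksheet, use checked pipettes and avoid volumes below 5 µl. Dilute 240 µl of the 20 pM library with 360 µl of HT1, then combine 510 µl with 90 µl of denatured 8 pM PhiX. Heat at 96 °C for two minutes, chill in ice water for five and load promptly.

Aim for roughly 700 to 800 K/mm², using the 690 pool as your qPCR benchmark. If the old pools measure alike, each dilute the same pool independently and compare those by qPCR. If that also agrees, have one person load while the other watches, and send Illumina the run files if density still wanders.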